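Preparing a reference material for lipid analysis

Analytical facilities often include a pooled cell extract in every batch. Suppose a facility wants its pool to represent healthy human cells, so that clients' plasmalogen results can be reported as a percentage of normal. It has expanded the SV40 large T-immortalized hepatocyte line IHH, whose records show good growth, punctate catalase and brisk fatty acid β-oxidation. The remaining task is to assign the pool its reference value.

Prepare this pool from control skin fibroblasts instead. IHH cells are markedly short of plasmalogens, and dividing by their value could make a deficient sample appear healthy.

The line lacks PEX7, which delivers proteins bearing type 2 peroxisomal targeting signals (PTS2). Enzymes needed for ether lipid synthesis and phytanic acid α-oxidation are stranded in the cytosol. Type 1 import, used by catalase, continues, as does β-oxidation, which explains the reassuring records.

Qualify any candidate material in two stages. First, stain for catalase and thiolase, requiring puncta from both to establish that each import route works. Second, divide the C18:0 dimethylacetal signal by the C18:0 fatty acid methyl ester signal, and compare this ratio with that of control fibroblasts in the same run.

The second stage is essential for HepG2. Although suitable as a control for PTS2 import and α-oxidation, it sometimes contains very little plasmalogen. Apply both stages to the facility's IHH cells as well, because knowledge of their defect derives from one stock.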